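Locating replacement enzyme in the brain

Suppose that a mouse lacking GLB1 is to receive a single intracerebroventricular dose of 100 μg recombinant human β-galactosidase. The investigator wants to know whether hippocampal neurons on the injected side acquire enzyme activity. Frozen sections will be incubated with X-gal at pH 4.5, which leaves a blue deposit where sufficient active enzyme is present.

The collection time largely decides what these sections show. Rapid turnover of cerebrospinal fluid and rapid uptake in culture both suggest harvesting within a day. Yet at 3 and 24 hours the deposit lies around vessel-like structures, whereas at 48 hours it appears in hippocampal neurons. Early absence of neuronal color therefore does not show that delivery failed. The enzyme may travel slowly, or it may arrive early and take time to reach a detectable level.

Because the schedule rests on visual inspection, with neurons recognized by shape and position, a pilot should precede the main experiment. Take two or three treated knockouts at each of 24 and 48 hours. Process them in one run with a neuronal marker, alongside wild-type and untreated knockout controls.

Blank treated tissue beside a stained wild-type control calls for inspection of the cannula and enzyme. Purely vascular staining at both times justifies trying 72 to 96 hours, an interval of uncertain value. Otherwise, adopt 48 hours unless the pilot already shows neurons at 24.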